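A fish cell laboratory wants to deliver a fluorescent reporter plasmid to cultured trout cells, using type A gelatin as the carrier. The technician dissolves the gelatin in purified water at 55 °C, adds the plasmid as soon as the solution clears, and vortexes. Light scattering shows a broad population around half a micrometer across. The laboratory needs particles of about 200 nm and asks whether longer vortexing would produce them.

The first thing to change is the temperature at which the two polymers meet. Gelatin needs heat to dissolve, but combining it with DNA at 55 °C gives particles roughly twice as large as cooler mixing does, with a much wider spread. A possible, unproven reason is that tight packing requires gelatin helices, which melt above about 40 °C. Longer vortexing leaves the mixing temperature uncorrected.

After dissolving the gelatin, bring both it and a 100 µg/mL plasmid solution to 37 °C. Add the DNA to an equal volume of gelatin and vortex at full speed for one minute. Gelatin at 3 mg/mL gives a 30:1 mass ratio.

Next, measure diameter, polydispersity index (PDI) and zeta potential at ratios from 20:1 to 100:1. Nearly neutral particles clump, so select a tested ratio slightly off neutrality that gives 150–200 nm and a PDI near 0.2.

This guidance rests on one porcine gelatin, and the advantage of 37 °C over room temperature is uncertain. Check both temperatures with the gelatin in hand.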